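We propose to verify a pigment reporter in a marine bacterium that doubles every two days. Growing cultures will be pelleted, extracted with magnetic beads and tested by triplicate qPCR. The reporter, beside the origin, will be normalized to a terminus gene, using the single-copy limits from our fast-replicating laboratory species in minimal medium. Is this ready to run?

Not quite, because the limits come from another organism, and transplanted expectations exaggerate resemblance. Human serum, for example, leads researchers to overestimate how much cholesterol one transporter exports into mouse serum, perhaps because its acceptor is less plentiful there.

I suspect that slow forks could leave your reporter overrepresented, making single insertions look multiple. Slow division doesn't exclude this. In a different bacterium with a 44-hour doubling time, one origin-proximal copy can read 1.3–1.7 against the terminus, probably for that reason.

Please normalize to a single-copy gene within 10 kb, outside the vector and homology arms. In wild type harvested alike, measure neighbor/terminus to test my suspicion, and native-site/neighbor to set your own limits.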